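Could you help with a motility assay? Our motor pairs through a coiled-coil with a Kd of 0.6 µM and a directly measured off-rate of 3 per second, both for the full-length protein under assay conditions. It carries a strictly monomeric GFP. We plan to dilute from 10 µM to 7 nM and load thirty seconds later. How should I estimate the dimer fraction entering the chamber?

Fluorescent tags can promote pairing, but your monomeric one removes that concern. The steep dilution catches my eye, because a sample can keep its old composition when complexes survive longer than the handling takes. That probably explains why full-length myosin X, loaded promptly from a concentrated stock, gives ample runs without cargo or a zipper.

Your off-rate, however, is measured, and it means that a dimer lasts about a third of a second. Thirty seconds is ninety lifetimes, so no excess will remain.

Use the standard equilibrium expression. With total chain concentration C, free monomer is M = (Kd/4)(√(1 + 8C/Kd) − 1), and the dimeric fraction is 1 − M/C. At 7 nM, that comes to about 2%.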